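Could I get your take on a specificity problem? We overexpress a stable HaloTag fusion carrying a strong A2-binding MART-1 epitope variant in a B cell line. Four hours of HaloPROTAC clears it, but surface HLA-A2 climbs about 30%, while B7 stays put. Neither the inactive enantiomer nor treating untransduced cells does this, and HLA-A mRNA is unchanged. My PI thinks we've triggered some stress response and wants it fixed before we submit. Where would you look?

I'd look at peptide supply, because this is probably your degrader working as intended. Rapidly destroying an abundant protein releases a strong A2 binder, which can let more A2 leave the ER and persist at the surface. Flat B7 and HLA-A mRNA, together with your two negative controls, fit that much better than general stress.

The decisive experiment is the same fusion with the epitope's A2 anchors disrupted, or with the epitope deleted, at matched expression. If it degrades equally well and A2 stays flat, the effect is epitope dependent. Meanwhile, a TCR-mimic antibody or T cells that recognize your variant should show increased presentation after treatment. Proteasome inhibition is less informative because it disrupts ordinary peptide supply too.

It's also worth confirming the increase with a second A2 antibody, in case peptide preference exaggerates it. If A2 still rises with the mutant, consider other A2 binders in the fusion, then address your PI's concern with XBP1 splicing, CHOP and HSP70 induction.

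I wouldn't try to eliminate it. Report the A2 rise with B7 as the specificity control, and avoid normalizing epitope presentation to total A2. If you need constant A2 for another experiment, sort lower expressers.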